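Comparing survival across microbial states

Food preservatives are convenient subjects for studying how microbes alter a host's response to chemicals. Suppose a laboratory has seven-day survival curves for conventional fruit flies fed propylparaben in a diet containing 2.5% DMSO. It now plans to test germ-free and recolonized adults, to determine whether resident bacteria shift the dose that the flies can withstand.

Keeping the established recipe seems rigorous, but 2.5% DMSO can itself kill germ-free adults, exaggerating the preservative's toxicity. Solvent-free controls detect that damage without undoing it. Instead, run every group, conventional flies included, at 0.25%, using 250 µL of 400× stock per 100 mL of diet. This starting level rests on one strain and needs verifying. Pair vehicle and solvent-free controls within each microbial state, since even recolonized flies may be sensitive. If vehicle survival lags, repeat with less solvent. Otherwise, judge each dose against its own group's vehicle control.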